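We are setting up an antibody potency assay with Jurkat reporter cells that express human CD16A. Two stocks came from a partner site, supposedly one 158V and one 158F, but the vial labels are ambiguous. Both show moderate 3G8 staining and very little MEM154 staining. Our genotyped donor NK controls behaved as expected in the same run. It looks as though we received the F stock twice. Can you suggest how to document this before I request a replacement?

A flow signal arises from antibody bound to each cell, so it reflects both how well the antibody recognizes the receptor and how many receptors are present. MEM154 distinguishes V from F on donor NK cells, where CD16A is plentiful. On NK-92 transfectants it can be faint even with V present and 3G8 clearly positive, probably because receptor is much scarcer. Whether your Jurkats behave likewise needs checking, and donor controls cannot tell you. Either stock could still be V.

1. Log both as CD16A-positive with the variant unassigned.
2. Sequence amplified cDNA from each across residues 48 and 158, alongside parental Jurkat and a control lacking reverse transcriptase. Base the labels, and any replacement request, on that result.
3. If you want a staining check for future lots, test sequence-confirmed V and F Jurkat transfectants under the same culture conditions and at comparable 3G8 intensity. Divide each antibody's geometric mean fluorescence by its isotype's. Adopt MEM154 only if the pair separates consistently across runs, which it may if expression is high enough.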